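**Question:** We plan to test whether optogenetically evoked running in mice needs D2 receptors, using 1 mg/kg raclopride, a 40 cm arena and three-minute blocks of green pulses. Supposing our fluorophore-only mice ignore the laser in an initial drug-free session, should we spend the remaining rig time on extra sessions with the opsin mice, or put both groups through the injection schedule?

**Best answer:** Your first option clears a stimulus in one state and relies on that clearance in another. Influences that need a second condition go unnoticed until it arrives. Steroid-treated zebrafish muscle, for instance, can look intact until the larvae are warmed, probably because swimming tears weakened fibres.

Here the overlooked influence is the light. Under raclopride, mice without opsin can move more during illumination, perhaps because flashes rouse them. You would credit that rise to your circuit, and might call a blocked effect D2-independent.

So inject both groups, because a drug-free light control doesn't cover drugged animals. Give every mouse vehicle and raclopride, counterbalanced with a washout, using identical off, on, off blocks. Calculate light-on minus baseline distance per minute, and claim survival only if drugged opsin mice reliably gain more than drugged controls.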